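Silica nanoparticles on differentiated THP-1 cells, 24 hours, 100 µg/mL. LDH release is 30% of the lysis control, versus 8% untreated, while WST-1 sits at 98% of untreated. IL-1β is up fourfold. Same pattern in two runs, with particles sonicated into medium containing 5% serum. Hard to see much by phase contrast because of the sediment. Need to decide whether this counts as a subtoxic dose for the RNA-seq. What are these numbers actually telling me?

I wouldn't call this subtoxic. After subtracting baseline, LDH release is about 24% of maximum. Together with the IL-1β, that best fits silica damaging lysosomes and activating the NLRP3 inflammasome, with lytic death in a minority of cells.

There are three plausible reasons why WST-1 disagrees, likeliest first:

- Activated survivors are reducing more dye and masking the loss. A dead-cell count will reveal this.
- Sediment is adding absorbance. Spin the developed medium, read the supernatant in a fresh plate, and subtract a cell-free particle blank.
- Particles are distorting the LDH result. Carryover can inflate it, so spin those samples too. Silica can also adsorb LDH and hide damage, which you can check by incubating lysate with and without particles.

The quickest way to settle it is Hoechst plus propidium iodide, since fluorescence is easier to read through sediment. Add the dyes without washing, include a particles-only well, and count total nuclei as well as positive ones to catch cell loss.

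Before sequencing, run 0, 6.25, 12.5, 25, 50 and 100 µg/mL at 6 and 24 hours, measuring staining, LDH and IL-1β. I'd take the highest dose with viable counts at least 90% of untreated and LDH within about five percentage points of baseline at 24 hours. Harvest at around 6 hours for the early response, or 24 for adaptation. If IL-1β disappears along with the toxicity, the dose may still be useful, since transcription can change without its release.

Check the particles for endotoxin too, because it could dominate the expression profile. When scaling up, keep the serum, sonication, medium depth and µg/cm² the same, as settling determines what the cells receive.

If inflammasome activation is what you want to study, keep 100 µg/mL as an additional, explicitly cytotoxic arm. Pretreating with 1 to 10 µM MCC950 will show how much of the IL-1β and LDH release depends on NLRP3.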